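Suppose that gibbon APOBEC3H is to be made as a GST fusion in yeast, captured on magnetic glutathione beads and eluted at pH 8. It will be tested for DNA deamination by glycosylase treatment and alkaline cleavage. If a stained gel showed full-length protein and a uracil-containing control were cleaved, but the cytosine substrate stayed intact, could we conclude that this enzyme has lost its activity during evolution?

The claim concerns a protein's natural ability, whereas the measurement concerns whatever survives isolation. Whenever those are equated, damage at the bench can pass for biology, since a protein may cease to function without being degraded.

Here the stained gel vouches for the protein's size, and the uracil control for the detection chemistry. Neither shows that function survived removal from the beads. An evolutionary loss might thus be inferred from an afternoon's handling.

There is a precedent in human APOBEC3H haplotype I, whose GST fusion from insect cells can deaminate DNA while bound but lose all detectable activity upon elution. As the cause is unknown, we can only suspect the same of a gibbon protein from yeast.

The inactive eluate therefore does not establish an inactive enzyme. Prepare a new batch and assay the beads straight after washing, with 100 nM substrate for two hours at 37°C, keeping them suspended. Alongside, test an equal amount of protein eluted from that batch, and beads bearing a catalytic mutant. Product confined to the wild-type beads would implicate elution and overturn the evolutionary claim.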